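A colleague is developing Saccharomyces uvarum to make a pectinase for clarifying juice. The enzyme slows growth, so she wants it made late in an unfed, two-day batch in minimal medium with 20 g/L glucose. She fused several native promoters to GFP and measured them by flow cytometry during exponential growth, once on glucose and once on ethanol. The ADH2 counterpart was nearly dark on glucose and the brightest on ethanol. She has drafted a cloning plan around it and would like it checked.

The plan should wait, because neither culture reproduces the state in which the pectinase will be made. Cells growing on supplied ethanol differ from cells that have just exhausted glucose and turned to their own ethanol. In minimal medium, S. cerevisiae ADH2 can be around thirty times weaker after that diauxic shift than on ethanol alone. The cause is unsettled, although reduced protein synthesis may penalise promoters that start late. Whether S. uvarum does the same must be measured in her own batch.

1. Add the SSA1 and HXT7 counterparts, and retain ADH2 as a comparator. In S. cerevisiae both rise across the shift, with HXT7 peaking at about one day and SSA1 at about two. That makes SSA1 her first candidate, although its support is limited to reporter data from a different species.

2. Integrate each GFP fusion at one locus with one terminator, so that copy number is equal. Include a TEF1 benchmark and a GFP-free strain.

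3. Grow them in the production medium, buffered with 100 mM MES. Sample during early growth, about every four hours around the shift, and on to harvest. Assay glucose and ethanol, because her yeast may reach the shift at a different time.

4. Read 5,000 to 10,000 cells immediately. Correct mean fluorescence for mean forward and side scatter with N = FL / sqrt(FSC × SSC). Report 100 × (N / Nref − 1), taking Nref from the parallel GFP-free culture.

5. Favour low early signal together with high absolute signal during production. Stable GFP accumulates, so late brightness does not prove continuing transcription.

6. Put the pectinase behind the best two promoters and compare growth and enzyme titre. Check early samples too, since stress from the enzyme could make SSA1 leak. A strain that grows normally may simply be making almost nothing.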